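To rank T cell cultures by sensitivity, immunologists dilute an antigen stepwise and find where the response halves. That point describes the bulk of the responders. If a tenth of them react to a thousandfold less antigen, it scarcely moves, and the difference is missed unless the dilutions continue far below it.

A shape index for fungal pellets can be similarly blind. Partial rescue of a growth defect makes the pellets less elongated, which improves the index, and frays their edges, which worsens it. The fraying probably reflects tufts of normal growth, yet the net verdict is no improvement.

Whether one component is outnumbered or counteracted, blending it with others drags its effect toward zero.

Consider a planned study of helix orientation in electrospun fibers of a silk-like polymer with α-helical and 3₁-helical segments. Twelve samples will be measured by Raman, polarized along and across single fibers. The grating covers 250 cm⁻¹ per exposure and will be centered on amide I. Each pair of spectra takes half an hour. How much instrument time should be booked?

The arithmetic suggests six hours, but assumes that one blended peak is enough. Both segment types scatter near 1658 cm⁻¹, and when axial they have nearly equal and opposite polarization, much as elongation and fraying offset each other in the index. An ordered sample could be recorded as random. This is the probable explanation for flat amide I in one natural silk, and is a possibility to check in the polymer.

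As with the dilution series, the evidence lies outside the customary window and cannot be recovered afterwards. Covering 1150–1750 cm⁻¹ takes three overlapping windows, so book about eighteen hours before replication. Preserve relative intensities when joining them, fit the polarizations together, and compare heights at 1266, 1241 and 1416 cm⁻¹. Hidden alignment should show at 1266 and 1416, whereas 1241 may also reflect β-sheets. Reserve the description "consistent with random" for samples in which amide I and all three bands are isotropic within narrow uncertainties.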